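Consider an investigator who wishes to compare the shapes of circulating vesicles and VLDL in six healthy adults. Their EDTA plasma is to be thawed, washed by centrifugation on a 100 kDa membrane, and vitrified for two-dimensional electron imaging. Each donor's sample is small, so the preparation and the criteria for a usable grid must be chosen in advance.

The preparation should be chosen for the target. Membrane-washed human plasma yields a markedly granular background against which VLDL can be identified, whereas LDL is ill defined. Although the visual record supporting this is small, these two features alone should not disqualify a grid. Treating them as freezing faults wastes sample on repeats.

Ultrafiltration is adequate for establishing that VLDL is present, though some particles may be missed. A comparison of shapes calls for size exclusion chromatography, which removes the granularity.

Plasma is prepared by two 15-minute spins at 2500 × g and 20°C, followed by 800 nm filtration. A 0.5 mL portion is applied to a 35 nm qEVoriginal Gen 2 column equilibrated in DPBS. Once 2.9 mL has emerged, four successive 0.4 mL fractions are taken. VLDL elutes with the vesicles, which are distinguished by their bilayer. The separation is intended to exclude LDL from these fractions, so they provide no measure of its abundance.

The investigator should therefore allot 0.5 mL per donor to the column and compare the six second fractions.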